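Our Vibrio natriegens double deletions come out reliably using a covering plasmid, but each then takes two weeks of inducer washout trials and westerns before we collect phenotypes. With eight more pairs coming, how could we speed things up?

Try curing the covering plasmid as soon as each double is made, since needing it for construction doesn't mean that the finished mutant needs it to live. Any pair that survives without it gives you a true null, with no washout or westerns to optimize.

- Test your existing doubles first. Freeze each, passage for a day or more without antibiotic or inducer, plate at each passage, and patch about 50 colonies for marker loss, including small, late ones. Confirm with internal PCR for both genes.
- Run wild type carrying the same plasmid alongside. If it loses the plasmid and the double never does, that pair probably needs depletion.
- If spontaneous loss is slow, add a counterselectable marker to the backbone once, choosing one that doesn't clash with your deletion system.
- For the eight new pairs, attempt the second deletion with and without cover in parallel, since some may never need it.

Freeze two or three independent cured clones immediately. Sequence them with the parent and covered strain even if they behave alike, as all would share a mutation acquired during construction. Test any extra mutation by supplying the intact gene and by disrupting it alone in the parent. Measure growth and phenotypes beside plasmid-free wild type and singles, without antibiotic or inducer. Keep working plates at room temperature, because V. natriegens survives poorly in the fridge.

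For pairs that really are essential, or whose nulls are very sick or need suppressors, use one shared tag and one protocol. Grow with the minimum inducer, wash twice and keep cells exponential by repeated dilution. Ten generations dilutes the protein about a thousandfold within a few hours, so a band that persists beyond that calls for a tighter construct.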